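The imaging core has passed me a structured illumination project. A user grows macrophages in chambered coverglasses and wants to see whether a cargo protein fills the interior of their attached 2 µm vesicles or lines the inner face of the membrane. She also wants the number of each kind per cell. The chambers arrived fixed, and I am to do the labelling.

Ordinarily I would open the membranes with 0.1% Triton X-100 and wash hard to lower the background, but that risks clearing away the very objects she wants resolved. Paraformaldehyde secures them poorly, and they can lift off in as little as 0.01% SDS plus 0.004% Triton. Better optics cannot make up for that.

Her chambers will instead receive PBS with 0.0015% SDS and 0.0006% Triton for 8 minutes at room temperature, then one PBS wash eased in at the corner. I will leave detergent out of every later buffer and keep the chambers off the rocker.

She needs to hear that only about half the vesicles may remain, making her totals underestimates. The survivors might also favour one staining pattern. To gauge retention, I will take the ratio of final to initial vesicles per cell in transmitted light.

These conditions are only lightly validated, and full antibody access is not assured. I will include isotype and detergent-free chambers, and be cautious about calling a dark centre empty.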